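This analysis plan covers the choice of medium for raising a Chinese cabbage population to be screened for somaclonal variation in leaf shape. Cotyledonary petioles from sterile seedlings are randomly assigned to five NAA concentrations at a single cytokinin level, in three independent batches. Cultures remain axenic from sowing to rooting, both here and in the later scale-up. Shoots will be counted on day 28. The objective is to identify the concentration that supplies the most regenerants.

We will calculate shoots per explant for each plate, compare concentrations with batch as a block, and adopt the best medium without adjustment. Such a ranking can mislead when the medium is later used after Agrobacterium infection, which suppresses regeneration and can increase the NAA requirement. That use would call for inoculated test explants and donor seedlings germinated on 50 µM tenoxicam. Because these cultures remain free of bacteria throughout, the test conditions already match the intended use. The standard comparison is therefore valid, and no seedling pretreatment is planned.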